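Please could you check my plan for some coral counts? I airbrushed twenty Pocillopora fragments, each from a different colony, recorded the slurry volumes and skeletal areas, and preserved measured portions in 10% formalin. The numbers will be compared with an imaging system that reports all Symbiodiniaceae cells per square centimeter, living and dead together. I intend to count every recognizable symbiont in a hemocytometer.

The usual approach is to count cells by their appearance, and its flaw is that a dead symbiont can look just like a living one. That matters when the question is how many were alive at fixation. In that case you would add trypan blue, which reportedly still distinguishes the two after 10% formalin, and check it against fixed healthy and heat-killed cells. Your imaging system reports living and dead cells together, however, so both belong in your count. Go ahead without a stain.

1. Work out each tube's dilution factor by dividing its final volume, including fixative, by the volume of slurry it received.

2. Homogenize for about five seconds in a fume hood. Inspect a drop, and repeat briefly if clumps remain.

3. If debris hides the cells, pass the suspension through 120 µm and then 20 µm nylon mesh. Keep the filtrate, and check that symbiont-laden tissue has not been left on the mesh.

4. Resuspend just before loading the chamber, because the cells settle. If they are too crowded, dilute further and include that in your factor.

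5. Under brightfield with a 20× objective, count round cells about 6–12 µm wide with visible organelles and a prominent pyrenoid or accumulation body. Confirm their identity at higher magnification, and make eight counts per sample.

6. For a standard chamber 0.1 mm deep, multiply the mean count per 1 mm² square by 10,000 to get cells per milliliter.

7. Multiply by the dilution factor and the original slurry volume in milliliters, then divide by skeletal area in square centimeters.

8. Pair each fragment's result with its imaging value. You have twenty replicates, since repeated chamber counts only improve the precision of each one.

Report the result as total symbiont density, which is the quantity your comparison needs.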